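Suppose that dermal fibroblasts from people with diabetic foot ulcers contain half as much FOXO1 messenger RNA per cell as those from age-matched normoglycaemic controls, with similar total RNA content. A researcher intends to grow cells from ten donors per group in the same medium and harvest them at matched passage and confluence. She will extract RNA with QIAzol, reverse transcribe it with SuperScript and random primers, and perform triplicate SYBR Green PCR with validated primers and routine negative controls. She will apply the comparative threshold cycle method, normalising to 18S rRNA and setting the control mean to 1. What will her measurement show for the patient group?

I first need to work out what the ratio measures. Ribosomal RNA makes up roughly 80 percent of total RNA, so similar total RNA per cell implies similar 18S per cell. FOXO1 relative to 18S should therefore track FOXO1 per cell. To erase a twofold difference, the patient cells would need half as much 18S, which is hard to reconcile with that premise. Random primers also copy ribosomal RNA, so its lack of a poly(A) tail is no obstacle.

My main concern is the mismatch in abundance. A fibroblast holds a few million 18S molecules, against perhaps tens of FOXO1 transcripts. That rough hundred-thousandfold gap is about 17 cycles, so 18S might cross threshold near cycle 10 and FOXO1 near cycle 27. The 18S reaction will plateau early, but its threshold is read before reagents run out. Very concentrated template could disturb baseline subtraction, although this is visible in the curves and is handled by ordinary dilution within the validated range.

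Could all that ribosomal RNA exhaust the reverse transcription? A typical 1 µg input contains about 3 nmol of nucleotides, against about 40 nmol of dNTPs in a standard reaction, so there is roughly a tenfold excess even for complete copying. Conversion need not be complete anyway, provided that it is similar between groups, as I would expect with matched inputs. Neither effect offers a plausible group-specific error approaching a whole cycle.

I expect the patient group to read about 0.5 relative to the control mean of 1. The 18S threshold cycles should be similar, while FOXO1 should appear about one cycle later in patient samples, giving a ΔΔCt of about +1. Individual donors will scatter around that value, but the method as planned should report the halving.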